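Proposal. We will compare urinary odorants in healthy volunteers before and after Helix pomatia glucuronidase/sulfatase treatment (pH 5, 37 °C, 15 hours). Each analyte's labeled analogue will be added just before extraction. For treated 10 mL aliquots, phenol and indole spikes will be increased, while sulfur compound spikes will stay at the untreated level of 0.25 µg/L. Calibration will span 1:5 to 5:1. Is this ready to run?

Review. Evaporation during workup is the obvious concern, but the labeled analogues will correct for it. I am less comfortable with sorting analytes by structure into those that will respond to a treatment and those that won't. Such sorting covers only the reactions we have thought of, and a complex sample may support others.

The sulfur compounds have been put in the unchanging group, yet methional increases about elevenfold and dimethyl trisulfide about sixteenfold, from sources still unidentified. Typical treated samples would overshoot the curve, costing us one half of each pair.

Please revise before running. Lacking a conjugation site doesn't protect an odorant from a tenfold rise, so every spike should rest on measured release. Start with about 28 ng of labeled methional and 40 ng of labeled dimethyl trisulfide per treated aliquot. Pilot several volunteers individually, move the spikes toward 1:1, and budget for reruns.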